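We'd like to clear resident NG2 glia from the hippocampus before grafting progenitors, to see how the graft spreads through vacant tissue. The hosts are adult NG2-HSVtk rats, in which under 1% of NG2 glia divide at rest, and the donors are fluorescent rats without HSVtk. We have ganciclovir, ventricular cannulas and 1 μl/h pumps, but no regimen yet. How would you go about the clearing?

You might fear that leftover drug will kill the graft, but your donor cells lack the enzyme that makes the host cells sensitive.

I'd build the regimen around the fact that you are depleting something that tries to restore itself. When restoration requires division, and division is what makes a cell susceptible, uninterrupted treatment can keep creating its own targets. The starting division rate then becomes a poor guide to how long you need.

In your hosts, the first deaths probably send neighboring NG2 glia into the cell cycle, where the ganciclovir reaches them too. Planning on weeks of gradual attrition would greatly overestimate the wait, and leave you grafting into tissue that had been injured for much longer than necessary.

Infuse 10 mg/ml continuously at 1 μl/h, which is 240 μg daily, for two days. That can take out about 85% of hippocampal NG2 glia after one day and over 99% after two. Experience in other labs is mixed, so first run a few hosts without grafts, counting NG2/Olig2 double-positive cells against vehicle controls. Include your intended grafting day, because these figures don't tell you what happens after withdrawal. Count healthy neurons as well, since about three quarters can be damaged or lost even within two days, and slower ablation also kills some. If the cleared tissue still suits your question, graft on the infused side, where depletion is greater.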